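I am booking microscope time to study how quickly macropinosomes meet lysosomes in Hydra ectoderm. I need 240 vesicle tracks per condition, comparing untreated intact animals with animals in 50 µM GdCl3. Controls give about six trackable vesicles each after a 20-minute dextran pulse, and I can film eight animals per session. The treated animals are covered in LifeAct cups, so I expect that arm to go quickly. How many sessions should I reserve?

Reserve ten sessions. Each condition needs 240 / 6 = 40 animals, so you have 80 to film at eight per session. Put both conditions in every session.

The booking depends on how many cups become trackable vesicles. Although this gadolinium dose greatly boosts cup counts in intact Hydra, it brings no detectable extra dextran-filled macropinosomes with your pulse. Long-lived or abortive cups can crowd a movie without supplying tracks. If you cut the treated arm to a quarter, expect roughly 60 tracks and a much less precise comparison of lysosome arrival times.

Uptake has been examined only narrowly, so use your early sessions as a check. Pulse the groups in parallel, wash, and count filled vesicles in matched areas. Cover at least three independent preparations, with about ten animals per condition in each, and nest animals within preparations. Release microscope time only if the cargo counts show a gain.

Track with a pH-insensitive dextran, and confirm your baseline with it. It is unresolved whether gadolinium impairs acidification, which could hide pHrodo vesicles and bias your timing.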